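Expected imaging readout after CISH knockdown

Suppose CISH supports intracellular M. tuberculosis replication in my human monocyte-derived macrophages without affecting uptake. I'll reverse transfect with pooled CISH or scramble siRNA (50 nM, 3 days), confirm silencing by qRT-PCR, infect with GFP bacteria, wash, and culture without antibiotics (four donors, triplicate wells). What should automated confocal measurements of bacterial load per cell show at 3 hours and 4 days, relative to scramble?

The signal begins with GFP bacteria added to the wells. Some are internalised, most of the remainder are washed away, and a few stay attached to cell surfaces. With uptake unaffected and little replication possible in 3 hours, these fractions should be similar after either siRNA. Over four days, a rough doubling time of one to two days then allows a four- to sixteenfold expansion in control cells.

Some of that growth can leave the measurement. Heavily infected macrophages may die or detach, releasing bacteria that remain outside cells or are taken up again in the antibiotic-free medium. Cell masks exclude most free bacteria, while loss of the most burdened cells should chiefly affect scramble wells and narrow the difference. Erasing it would require substantial cell loss, which would show in the cell counts and is unlikely at a modest inoculum.

Bacteria that remain are converted to fluorescent area or intensity. GFP can persist in non-growing or recently killed organisms, and clumps can make area underestimate numbers. Both effects tend to compress the contrast, but neither supplies the additional fluorescent biomass produced by replication.

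Silencing must also last through this growth period, which ends seven days after transfection. These macrophages barely divide, so siRNA is not appreciably diluted and commonly remains effective for about that long. Partial recovery of CISH would weaken the effect without undoing the earlier lost growth.

Bacterial load per cell should therefore be about equal to scramble at 3 hours and lower in CISH-silenced cells at 4 days. It will probably still rise in the silenced cells, but by a smaller factor. Absolute loads will vary among donors, so the clearest expression is each donor's 4-day to 3-hour ratio, which should be smaller after knockdown by an amount that depends on silencing efficiency and the strength of the CISH requirement.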